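At the very centre of an Arabidopsis shoot tip, a sensor's two-colour fluorescence ratio drops, apparently announcing strong hormone signalling. Yet it can also drop when the tag that makes it hormone-sensitive is removed. The cause is unknown. The general point is that a ratio can shift without the process it is meant to report.

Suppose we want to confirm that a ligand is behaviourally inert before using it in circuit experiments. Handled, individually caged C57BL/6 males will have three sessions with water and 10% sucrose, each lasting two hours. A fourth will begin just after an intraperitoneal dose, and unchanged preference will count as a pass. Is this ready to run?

The last session changes more than the ligand, and anything that increases a ratio's denominator will reduce it. The cases match in logic, with no shared mechanism implied:

- The fluorescence ratio corresponds to sucrose divided by total intake.
- The tagless sensor corresponds to vehicle alone.
- The misleading dip corresponds to preference lost through extra water.

An unfamiliar injection does raise water intake in these mice while sparing sucrose intake, so an inert ligand could fail.

The plant baseline must be mapped, but this one can be settled by habituation. Insert daily pre-session vehicle injections, allowing about two weeks, until water intake on injected days regains its uninjected range. Give the ligand the next day with concurrent vehicle controls, and inspect both volumes before passing or failing it.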